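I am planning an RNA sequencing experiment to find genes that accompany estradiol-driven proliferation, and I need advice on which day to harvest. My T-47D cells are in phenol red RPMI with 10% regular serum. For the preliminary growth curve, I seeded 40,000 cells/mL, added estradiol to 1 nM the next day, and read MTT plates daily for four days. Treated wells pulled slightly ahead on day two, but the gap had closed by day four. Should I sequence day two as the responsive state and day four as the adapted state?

Hold off on choosing those days. Breast cancer cells secrete factors that promote growth and blunt the estradiol response as they accumulate, so your two samples might mainly differ in the age of their medium. Background saturation is unlikely, since 10% serum supplies only about 7 pM estradiol and phenol red has little effect. Establish a sustained response first.

1. Seed at 10,000 cells/mL and at your current density, using the plate format you will harvest. Allow overnight attachment.
2. Prepare 1 nM estradiol by adding 5 µL of 1 µM stock per 5 mL of fresh, warm medium. Prepare solvent-matched control medium too.
3. Remove essentially all the seeding medium, a few wells at a time, and immediately run the treatment medium down the wall.
4. Repeat that full exchange every 24 hours, including in vehicle wells. This matters most, because re-dosing, raising the concentration or adding volume does not remove what has accumulated.
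5. At both densities, keep parallel estradiol and vehicle wells on your original schedule without changes.
6. Read on days two and four. Calculate (treated − blank)/(vehicle − blank) with each condition's own vehicle, and confirm with cell counts.
7. Inspect the wells. Replacement tends to slow control growth, which you must distinguish from cells lost to aspiration.
8. To test the explanation, add one-fifth volume of filtered three-day conditioned medium to extra estradiol and vehicle wells at each change. Give comparison wells the same addition of fresh medium. A smaller response with conditioned medium supports secreted inhibitors.
9. Choose a density and harvest day at which the response persists and cells remain subconfluent. Collect treated and vehicle RNA at the same interval after the last exchange.

The evidence comes from one laboratory and mostly from three-day growth assays. Your pilot must therefore establish the benefit at day four before you pay for sequencing.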